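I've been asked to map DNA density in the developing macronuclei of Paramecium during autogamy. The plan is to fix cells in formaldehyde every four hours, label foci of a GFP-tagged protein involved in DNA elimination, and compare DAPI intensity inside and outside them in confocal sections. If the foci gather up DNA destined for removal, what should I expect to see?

The whole map takes the brightness of one stain as the amount of material. That works if the material stains equally well everywhere. If one compartment stains badly, it can look empty while being full, and the image gives no warning.

Here the compartments are foci associated with DNA elimination, and I have no evidence that their DNA takes up DAPI as the surrounding DNA does. If it takes up less, I could see dark spots and reject a correct idea.

There is reason to suspect this in a ciliate. Tetrahymena's Pdd1p heterochromatin bodies are DAPI-dim, yet stain intensely with an anti-DNA antibody, so they probably concentrate DNA. Nobody knows why, which means I can't predict that Paramecium will do the same, or trust a second dye to behave better.

So either bright or dim foci could fit the hypothesis. I'll add an antibody that recognises double-stranded DNA regardless of sequence, confirm that DNase removes its signal, and compare both labels within outlines drawn from GFP. Foci that are antibody-bright but DAPI-dim would point to the same reversal. I'll then use FISH for an eliminated repeat to see whether that DNA is inside.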